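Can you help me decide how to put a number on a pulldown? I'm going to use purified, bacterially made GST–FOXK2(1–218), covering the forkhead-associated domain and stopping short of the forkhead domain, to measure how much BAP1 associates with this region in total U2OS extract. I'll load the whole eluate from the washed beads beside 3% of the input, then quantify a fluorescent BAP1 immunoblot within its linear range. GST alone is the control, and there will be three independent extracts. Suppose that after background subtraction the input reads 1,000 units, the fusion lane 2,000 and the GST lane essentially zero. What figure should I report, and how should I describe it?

Your input lane sets the scale. If 3% of the extract gives 1,000 units, the full amount corresponds to about 33,300 units. Because you load the whole eluate, its 2,000 units need no further correction, and the GST lane leaves essentially nothing to subtract. This assumes that the 3% refers to the amount of extract added to each pulldown.

One possible concern is that forkhead-associated domains recognize phosphothreonine, while your bait is made in bacteria. However, the phosphate is needed on the partner, and your BAP1 comes from human cells. Phosphatase inhibitors will help preserve it. Dephosphorylation, limited bait or dissociation during washing could lower recovery, but they would not invalidate a figure described as recovery under your conditions.

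Another is bridging through DNA in a total extract. That would have to supply much of the signal to change the interpretation, which is unlikely with the DNA-binding forkhead domain absent. Bridging by another protein remains possible, but is compatible with your claim of association.

Report 6% of input, calculated as (2,000/1,000) × 3%. Work it out separately for each extract and give the mean and spread. You could write, "GST–FOXK2(1–218) recovered approximately 6% of input BAP1 from total U2OS extract, with no detectable recovery by GST alone." State the bait amount, extract amount and wash conditions, and skip fold enrichment over GST because the denominator is near zero. The figure describes recovery in this assay, and does not establish affinity, direct binding or the fraction bound to FOXK2 in cells.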